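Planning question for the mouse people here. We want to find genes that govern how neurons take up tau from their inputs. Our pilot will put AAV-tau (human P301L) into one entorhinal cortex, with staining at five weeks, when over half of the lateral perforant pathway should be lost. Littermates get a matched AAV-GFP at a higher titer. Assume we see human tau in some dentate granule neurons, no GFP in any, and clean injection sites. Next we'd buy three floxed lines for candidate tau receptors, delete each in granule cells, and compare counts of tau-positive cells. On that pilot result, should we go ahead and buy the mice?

The screen only makes sense if human tau in a granule cell means that the cell took up protein from its inputs, so I need to know what else could put it there. Needle leakage into the dentate seems unlikely with clean sites. Ordinary movement of AAV across synapses is also unlikely, since the same vector at a higher titer left no GFP. Tau in surrounding axons could be mistaken for somatic staining, but confocal sections should readily separate those.

Is the GFP animal really matched, though? Its perforant pathway is presumably intact, whereas the tau animal has lost over half of the lateral projection. Dying neurons and disintegrating terminals could release vector particles, genomes or transgene RNA that healthy ones retain. Granule cells acquiring these might make human tau themselves. The GFP control would stay blank at any titer if that transfer required degeneration, and a human tau antibody cannot tell where the protein was made.

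That matters for the knockouts. If the cells are expressing the transgene, deleting a true tau receptor could leave the counts unchanged, and I would wrongly discard it. Even real protein uptake could reflect exposure to debris, with counts following lesion severity. I can't say that nucleic acid transfer is the likeliest explanation, but it is credible, and this pilot doesn't exclude it.

I would hold off on buying the mice. First I would combine human tau staining with sensitive in situ hybridization for vector RNA and DNA in the pilot tissue, using injected cortex as the positive control. I would also give a small group the tau vector together with a separate nuclear reporter vector, so that the reporter experiences the same degeneration. If tau-positive granule cells lack both vector sequences and reporter, protein transfer becomes a sound reading and I would order the lines. If they carry either, I would change the model first.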